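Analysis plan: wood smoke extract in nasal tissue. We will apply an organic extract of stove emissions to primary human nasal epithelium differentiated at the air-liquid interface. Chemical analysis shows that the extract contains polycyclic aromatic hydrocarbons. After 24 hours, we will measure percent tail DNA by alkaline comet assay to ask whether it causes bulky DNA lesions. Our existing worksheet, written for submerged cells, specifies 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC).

We will start fourfold lower, at 0.25 mM HU/2.5 µM AraC basally. These inhibitors expose lesions by stalling repair, but the monolayer recipe damages differentiated bronchial controls, obscuring responses. That evidence comes from one laboratory, so nasal tissue needs its own pilot. We will test 0, 0.125, 0.25, 0.5 and 1 mM HU, with AraC at one hundredth of each, against vehicle and 0.57 µg/cm² apical benzo[a]pyrene. The chosen pair must reveal benzo[a]pyrene damage without itself causing cytotoxicity or raising controls beyond 20–30% tail DNA.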